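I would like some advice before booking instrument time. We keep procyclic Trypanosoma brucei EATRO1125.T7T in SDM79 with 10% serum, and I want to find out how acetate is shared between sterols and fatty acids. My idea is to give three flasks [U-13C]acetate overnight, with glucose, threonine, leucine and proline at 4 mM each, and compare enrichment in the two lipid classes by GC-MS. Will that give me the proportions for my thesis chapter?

What stands out is that you want fatty acid labelling from serum-grown procyclics. In these cells, 13C GC-MS finds label in sterols but leaves fatty acids at background, although 14C-acetate enters both classes about equally. Your proportions would wrongly give everything to sterols.

Measure the split with radioactivity instead. Incubate 10^8 cells for 16 hours in 5 ml of your medium containing 4 mM acetate and 10 µCi of [1-14C]acetate, including reference cells because rates vary between experiments. Extract the lipids and dry two equal halves. Heat one in methanol and sulfuric acid (40:1) at 80°C for an hour, cool, add water and collect the methyl esters in hexane. Dissolve the other in chloroform and methanol (2:1) for sterols.

Run measured aliquots on separate thin-layer plates. Double each band's dpm, then divide by the fraction loaded, the medium's dpm per nmol of acetate and 16 hours. Expect roughly 10 nmol per hour per 10^8 cells in each class.

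Take your proportions from those rates, and keep the GC-MS booking for identifying sterols.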